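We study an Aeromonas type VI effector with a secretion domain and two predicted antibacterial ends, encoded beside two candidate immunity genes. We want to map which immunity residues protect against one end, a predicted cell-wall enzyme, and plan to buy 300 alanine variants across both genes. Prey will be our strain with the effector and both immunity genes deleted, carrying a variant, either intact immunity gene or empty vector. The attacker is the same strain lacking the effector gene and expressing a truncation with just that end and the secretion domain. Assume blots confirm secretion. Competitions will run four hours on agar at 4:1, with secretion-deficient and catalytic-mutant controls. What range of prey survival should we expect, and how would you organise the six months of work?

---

Your screen depends on the gap between empty-vector and protected prey, so I would estimate that first. At 4:1 on agar, most prey touch an attacker, and four hours allows many firings. A potent effector could reduce recovery a hundredfold or more, making contact an unlikely limitation. Other effectors should not obscure the result, because your prey retains immunity to them.

However, secretion does not establish killing. Each firing probably delivers only a few enzyme molecules, which must reach the periplasm and cut wall faster than the prey repairs it. Your truncation may need the missing end for full activity. Moreover, the prey neutralizes the accompanying toxins that might normally help, and it keeps its envelope stress responses. A cell doubling every half hour builds an entire wall in that time, so modest damage may be tolerated even without the cognate immunity protein.

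The prey also has a working secretion system, but your attacker is immune to its return fire, so I would dismiss that concern. Weak toxicity remains, and your controls would reveal it only after the variants had been bought.

If unprotected prey fell to half the control count, ordinary twofold plating scatter would hide even complete loss of immunity. Partial defects need a window nearer a hundredfold. You also do not yet know which gene protects against this end, so roughly half the library could be irrelevant.

My best guess is weak or undetectable killing, with empty-vector recovery around 30 to 100% of that against the catalytic mutant, and protected prey near 100%. Strong killing is possible, but I would not spend on that assumption.

Use the first three weeks to compete empty-vector prey and prey carrying each intact gene against your three attackers, in three independent experiments. If catalysis-dependent killing exceeds tenfold and one gene restores survival, order variants of that gene, screen for three months and spend the remainder confirming hits. Otherwise, express the domain in the E. coli periplasm under inducible control, and buy variants only once toxicity and rescue work there.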